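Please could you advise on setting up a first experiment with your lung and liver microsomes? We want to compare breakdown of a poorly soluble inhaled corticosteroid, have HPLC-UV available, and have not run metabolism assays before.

Start with liver to establish the assay, then add lung. Incubate 10 µM steroid, if soluble, with 0.5 mg/mL microsomes in 100 mM phosphate, pH 7.4, at 37°C. Add drug directly to the microsomes, keeping acetonitrile below 1%. Prewarm for five minutes and start with 1 mM NADPH.

Use separate 200 µL glass tubes in duplicate for 0, 10, 20, 40 and 60 minutes. Stop with 400 µL cold acetonitrile, centrifuge and measure parent near 240 nm, checking beforehand that you can quantify a tenth of the starting level.

Give each tissue its own drug-free, no-NADPH and heat-inactivated controls, since esterases work without NADPH and non-metabolic loss can differ between preparations, even in glass. Borrowing liver's control for lung could create or hide turnover. Include a microsome-free blank, and check time-zero recovery against the amount added. Testosterone makes a good liver positive control. Expect little oxidation in lung, where watching for metabolites is more sensitive than measuring parent loss.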